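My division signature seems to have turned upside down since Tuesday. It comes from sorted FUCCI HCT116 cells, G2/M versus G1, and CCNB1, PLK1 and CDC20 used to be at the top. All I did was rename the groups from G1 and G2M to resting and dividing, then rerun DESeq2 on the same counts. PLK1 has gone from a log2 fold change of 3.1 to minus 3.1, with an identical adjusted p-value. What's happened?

Renaming flipped your reference group. R orders factor levels alphabetically, and DESeq2 uses the first as the baseline. G1 came before G2M, but dividing comes before resting, so you're now seeing resting relative to dividing. Your data are fine.

Use results(dds, contrast = c("condition", "dividing", "resting")), substituting your column name for condition, and PLK1 should return to plus 3.1. If you use lfcShrink with apeglm, first set dds$condition <- relevel(dds$condition, ref = "resting") and rerun DESeq(dds).

Regenerate any ranked lists, enrichment results or signature scores made since Tuesday, as those will be reversed too.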